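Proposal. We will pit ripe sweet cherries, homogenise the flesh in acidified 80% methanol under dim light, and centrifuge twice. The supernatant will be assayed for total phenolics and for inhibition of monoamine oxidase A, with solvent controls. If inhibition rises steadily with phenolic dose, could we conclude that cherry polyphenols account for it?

Review. Raising the dose raises everything in the supernatant together, yet only one constituent appears on your axis. Whenever an unmeasured companion produces the same response, the named constituent collects credit for both. Cellulose chemists encounter this when loose polymer particles, trapped in their product, are read by infrared as chemically attached polymer.

Your companion could be protein, in which case even a perfect dose response would exaggerate the polyphenols' role. Apple flesh extracted this way retains plenty of thaumatin-like protein, and that fraction inhibits monoamine oxidase A by itself. I cannot say that cherry does likewise, but the conclusion needs a check.

Please add a reducing 15% SDS gel, loading extract from 20–35 mg of flesh. Include apple extract, which should give a Coomassie band near 33 kDa. If cherry shows protein, separate it by non-denaturing gel filtration and verify its removal by gel. Remeasure phenolics, then assay the crude, protein and polyphenol samples against matched buffers before assigning the activity.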